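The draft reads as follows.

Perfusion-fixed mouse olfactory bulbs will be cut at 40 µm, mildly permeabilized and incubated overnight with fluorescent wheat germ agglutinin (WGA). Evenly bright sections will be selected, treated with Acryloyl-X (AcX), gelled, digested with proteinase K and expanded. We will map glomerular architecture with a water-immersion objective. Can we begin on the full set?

My concern is that quality is judged before the harshest step. Enzymes do not confine themselves to their intended targets, and loosely attached material goes first, leaving an apparent absence. People who repeatedly harvest cells from heart fragments in serum-free medium can meet this: the protease probably removes the coating that new cells need to grip, and productive tissue appears exhausted.

Here proteinase K is meant to soften the section, but may also release its stain, so well-organized regions could look empty. WGA is a particular risk, probably because it carries few of the lysines that AcX couples to the gel. Its brightness at selection guarantees nothing, nor does AcX's record with antibodies. The evidence is qualitative and labs' results are mixed, so revise and test first, with these provisional amounts.

1. Substitute biotinylated WGA, 5–20 µg/mL overnight, and wash thoroughly.
2. Before gelation, add acrylamide-modified streptavidin, 10–20 µg/mL overnight, to carry the pattern into the polymer. Wash, and keep free biotin away.
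3. Anchor, gel, digest and wash out the protease.
4. Add 1 µM biotin-coupled fluorophore overnight, wash and expand.
5. Compare with fluorescent-WGA and no-WGA sections before committing the rest.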